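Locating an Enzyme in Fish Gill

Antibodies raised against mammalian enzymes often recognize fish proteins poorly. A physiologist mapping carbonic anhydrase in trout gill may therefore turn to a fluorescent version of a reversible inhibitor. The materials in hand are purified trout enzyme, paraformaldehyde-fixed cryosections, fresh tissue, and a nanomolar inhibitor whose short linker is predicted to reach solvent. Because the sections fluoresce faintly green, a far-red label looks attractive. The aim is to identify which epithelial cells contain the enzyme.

The first requirement of the label is that the finished conjugate still binds. A dye rivals or exceeds the inhibitor in size, and exposing the linker does not keep the dye away from the protein. Conjugates differing only in their dye can differ a hundredfold in potency. Shape and charge are plausible causes, though the mechanism is unproven. Choosing by autofluorescence alone can therefore produce a dark background with no signal above it.

1. If only one conjugate is affordable, make it with the sulfonated rhodamine Alexa488 in preference to the cyanine Alexa647. Alexa568 offers a second color but may stick more to other proteins. This order is borrowed from limited work on BACE1, and rhodamines can also spoil binding, so it must be tested on the trout enzyme.

2. Determine the IC50 of conjugate and parent in the same assay, since values from different methods may disagree. Include wells of probe alone to detect optical interference.

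3. Verify binding by a second method. In fluorescence correlation spectroscopy, adding enzyme should produce a slowly diffusing component.

4. Calculate occupancy as c/(c + Kd), with c the free probe concentration. At 100 nM, a Kd of 10 nM gives about 90%, while 1 µM gives about 9% before rinsing. An IC50 provides only a rough estimate of Kd.

5. Stain the fixed sections themselves. A reasonable starting point is 100 to 300 nM for 15 minutes at room temperature, followed by titration for contrast. Staining in living cells does not establish that a probe works after fixation.

6. Process unfixed sections in parallel. If these alone stain, try applying the probe before the fixative. These charged probes cannot directly reach cytosolic enzyme in intact cells.

7. Confirm that preincubation with about 2 µM unlabeled inhibitor abolishes the pattern, and test knockout or active-site mutant material where available.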